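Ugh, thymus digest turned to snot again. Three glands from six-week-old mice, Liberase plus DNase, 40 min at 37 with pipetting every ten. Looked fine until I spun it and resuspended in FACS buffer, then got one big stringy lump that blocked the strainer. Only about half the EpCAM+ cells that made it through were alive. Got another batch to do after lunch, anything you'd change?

That's almost certainly DNA from dying cells, gelling once you pellet them and wash away the DNase. Any EDTA in your FACS buffer also stops what's left from working.

1. Collect released cells every 10 to 15 minutes into cold medium with 10% serum, adding fresh enzyme to the fragments, so freed TECs aren't overdigested.
2. Pipette gently with wide-bore tips.
3. Filter at 100 µm before spinning at 300 g for five minutes at 4°C.
4. Flick the pellet loose and resuspend in 5 to 10 ml of EDTA-free HBSS containing calcium, magnesium, 2% serum and 50 to 100 µg/ml fresh DNase I. Save EDTA for the final buffer.

If it strings again, give it five to ten minutes with DNase at room temperature before straining, since the lump traps TECs.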